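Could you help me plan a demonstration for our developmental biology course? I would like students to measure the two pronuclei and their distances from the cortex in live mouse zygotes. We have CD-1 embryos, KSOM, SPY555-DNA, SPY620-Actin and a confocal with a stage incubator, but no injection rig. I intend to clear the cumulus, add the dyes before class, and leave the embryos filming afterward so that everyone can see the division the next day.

The usual approach is to stain the embryos as collected and turn up the laser if they look faint, but that extra light may disrupt the division you hope to show. Zygotes reportedly stain much more brightly once the zona pellucida is gone, even with probes this small.

Before class, put a few at a time into acid Tyrode's and watch continuously. As the zona disappears, move them straight through several KSOM washes. Do this yourself, because they become sticky and delicate.

Give them 1.5 hours at 37°C in humidified 5% CO₂, in 500 µL of oil-free KSOM containing 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin. Rinse into medium with both at 1:1,500, load the chamber, and add mineral oil last.

Build the students' microscope preset on embryos treated this same way, since one made on intact zygotes may overexpose them. The size of the benefit is unknown and the report comes from one group, so rehearse with intact siblings alongside at equal, unsaturated settings. Include unstained embryos, with and without zonae, to check that cleavage stays on schedule.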